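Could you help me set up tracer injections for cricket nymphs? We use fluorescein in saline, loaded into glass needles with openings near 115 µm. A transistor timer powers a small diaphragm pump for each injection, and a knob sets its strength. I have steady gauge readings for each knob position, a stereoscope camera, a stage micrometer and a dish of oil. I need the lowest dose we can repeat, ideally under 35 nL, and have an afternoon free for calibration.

Spend the afternoon with the knob at maximum, working from 10 ms downward. That choice matters most, because it may get you to roughly 25 nL, while a gentler setting is likely to bottom out at about twice that and miss your target.

The meniscus holds until pressure passes 2γ/R, twice the interfacial tension divided by its radius. A weakly driven pump probably creeps past this point, so brief shots are unreliable and only longer, larger ones repeat.

First, connect a filled needle with no restrictor. Set the gauge readings aside, since the tip is unlikely to reach those pressures during a short pulse. Putting them into Poiseuille's equation could greatly overpredict your dose.

Second, fire about five shots into oil at 10 ms. Image them with the micrometer and convert each diameter using V = πd³/6. Your 35 nL ceiling corresponds to about 406 µm.

Third, repeat at durations 1–2 ms shorter each time, recording the mean, standard deviation and any misses. Stop when ejection fails or the spread widens abruptly, and adopt the shortest duration that behaved well. If you see a jet, lower the pressure and sweep again.

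Fourth, work upward from 10 ms to map the usable range. Full drive may turn unstable by around 25 ms. Fit a straight line with an intercept to volume against duration, using only that range. For larger doses later, a lower pressure should give more forgiving timing.

Finally, make a new batch at the chosen setting. A standard deviation of about 15% is realistic for saline, so leave room below your ceiling.

These expectations rest on little evidence, and your own drops take precedence. Calibrate again for every new needle, solution or pressure. Tissue also pushes back in a way that oil does not, so delivery into nymphs needs its own pressure and duration sweep.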